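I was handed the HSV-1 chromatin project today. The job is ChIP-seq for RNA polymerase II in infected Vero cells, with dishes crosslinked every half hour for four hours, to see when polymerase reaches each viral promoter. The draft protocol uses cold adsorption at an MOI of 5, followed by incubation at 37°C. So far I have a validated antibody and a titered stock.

Each dish needs to represent one stage. My instinct is to tighten entry, but even genomes delivered to nuclei together start expressing at scattered times, apparently because of events afterward. Temperature helps most, so I'll take the cold-bound cells straight to 39°C and keep them there, alongside matched mocks. I'll also use MOI 20. Five infects nearly everything, but twenty brings the typical cell closer to the earliest. Since support comes mostly from a heat-responsive reporter, I'll first compare a native gene's onset in single cells at both temperatures.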